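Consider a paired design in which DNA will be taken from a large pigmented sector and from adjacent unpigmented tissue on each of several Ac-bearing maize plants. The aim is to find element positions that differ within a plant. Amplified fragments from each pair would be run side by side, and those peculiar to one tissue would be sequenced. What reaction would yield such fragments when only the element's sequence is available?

Use linear Ac priming, a brief opportunity for degenerate priming, and reamplification from a shared tail. This yields true Ac junctions from maize DNA, so ligating or nesting every paired sample adds needless work.

Each step follows from the junction's structure. Only one side is known, so copy outward from it, using 30–40 ng DNA and 0.2 µM Ac primer for about 20 cycles annealing at 72°C.

The unknown side needs a versatile partner. Include from the outset 0.3–0.5 µM of a walker with ten degenerate bases before a 3' six-base palindrome, trying several separately. Let it bind during one to three subsequent cycles at 55–65°C. Walker-only products stay minor, probably because they require two inefficient priming events and junctions require one.

The finished molecules now need exponential amplification. Giving both primers the same 19-base 5' tail allows this. Dilute 20- to 30-fold, supply 0.4 µM tail primer, and run 23–29 cycles, annealing and extending at 70–72°C.

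Finally, these products should depend on both primers, so reamplify single-primer reactions alongside. When those lack bands and a few clones read through the Ac end into flanks, sequence the bands that distinguish the tissues.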